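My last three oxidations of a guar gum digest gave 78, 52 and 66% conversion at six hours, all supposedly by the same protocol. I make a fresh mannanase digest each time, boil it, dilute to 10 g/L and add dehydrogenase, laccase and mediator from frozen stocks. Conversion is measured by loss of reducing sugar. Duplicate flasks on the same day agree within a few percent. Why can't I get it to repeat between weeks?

The fresh digest is my main suspect, because 10 g/L fixes the mass but not the number of reducing ends, chain lengths or viscosity.

- Compare starting reducing sugar across the three runs. Standardise gum hydration and mannanase units, and digest to a fixed reducing value.
- Frozen stocks may vary with handling. Assay both enzymes, dose by activity and use single-use aliquots, including for the mediator.
- Aeration or pH may differ. Fix the fill volume and shaking, and check final pH, since the reaction makes acid.

Next time, run two or three separate digests side by side with a cellobiose control, using the same stocks. If they differ, freeze one large digest in portions. If they agree, repeat that control weekly to track stocks and conditions, with fresh sugar standards.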